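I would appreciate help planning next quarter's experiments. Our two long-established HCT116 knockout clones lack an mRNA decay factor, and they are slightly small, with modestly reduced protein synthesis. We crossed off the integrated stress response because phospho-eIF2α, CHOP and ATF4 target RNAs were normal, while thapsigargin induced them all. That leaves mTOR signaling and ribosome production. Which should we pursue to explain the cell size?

Your clones are long established, but your positive control is acute and strong. Those markers can miss a mild, adapted response, so put that pathway back on your shortlist.

First, use flow cytometry to measure a red reporter behind ATF4's upstream open reading frames, normalized per cell to GFP from a duplicate promoter. Look for ratios above parental in both clones across four days, reversed by ISRIB and by restoring the factor. If you find that, measure size in all lines after about a week of ISRIB or vehicle, because activation alone does not establish cause. Let that result guide the quarter.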